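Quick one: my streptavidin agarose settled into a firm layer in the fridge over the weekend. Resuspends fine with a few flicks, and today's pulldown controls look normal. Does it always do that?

Yes, that's normal. Agarose beads settle and pack down whenever they stand, and since yours resuspend easily and the controls look right, carry on using them. Just mix to an even slurry right before pipetting so each sample gets the same amount, and store the tube upright at 4°C with the beads covered in buffer.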